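Annexin A2 from the surface of endothelial cells grown in serum often runs short on a blot. Plasmin clips it, but so does a second protease, leaving a nearly identical fragment. Inhibit plasmin and the band persists, so plasmin looks innocent.

Similarly, cells lacking the sorting factor AP-1 can empty fluorescent cargo from the Golgi at normal speed, because the cargo escapes in unsorted tubules. Both measurements record an end product that two processes can supply.

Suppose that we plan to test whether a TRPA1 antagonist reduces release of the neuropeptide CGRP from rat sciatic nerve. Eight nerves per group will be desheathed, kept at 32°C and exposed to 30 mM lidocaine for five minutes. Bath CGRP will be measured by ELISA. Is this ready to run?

Not yet asked is how the peptide gets out. When one pathway is blocked and only the product is counted, any substitute conceals the loss. CGRP corresponds to the fragment or departing cargo, and TRPA1 to plasmin or AP-1. A substitute here would make a good antagonist look weak.

Mouse nerve has one. At 10 mM lidocaine, losing TRPA1 or TRPV1 removes over 90% of release. At 30 mM, wild-type release falls and channel-independent release, partly from internal calcium stores, erases the difference. Rat nerve may behave similarly, so calibrate first.

1. Compare 10 and 30 mM at pH 7.4, stimulating each nerve once.
2. Repeat in calcium-free fluid, where persistent release suggests a route other than influx.
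3. Test the antagonist where release is strong and needs external calcium, expecting 10 mM to be the better candidate.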